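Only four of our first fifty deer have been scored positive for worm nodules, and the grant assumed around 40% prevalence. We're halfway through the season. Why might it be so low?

My first suspicion is that nodules are being missed. Four in fifty is 8%, with a 95% interval of roughly 2 to 19%, so bad luck won't explain the gap. Assuming these are Onchocerca, nodules can be small, flat or buried in fat, and scoring during routine skinning easily overlooks them. In red deer, O. jakutensis nodules come away with the hide while O. flexuosa nodules tend to stay in the fascia of the back muscles, so scoring only one surface can miss a species. Have one trained person inspect and palpate both the untrimmed carcass and the inside of the whole hide under good light, especially the back, flanks, rump and thighs.

Next comes the mix of animals. Calves and yearlings have had less time to develop nodules, and the common European nodule formers are mainly red deer parasites, so roe or fallow would dilute your figure. Split the fifty by species, age, site and scorer. Positives confined to one scorer suggest detection, whereas positives confined to adults or one site suggest sampling. In that case, seek more of those animals and report the groups separately.

The third possibility is that 40% never applied here. Prevalence varies with local vector habitat, and the original figure may have come from skin snips, digests or PCR, or included species that don't form nodules. Check its hosts and methods against yours, including which surfaces were searched.

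The quickest test is to have the next 15 to 20 adults scored as usual, then searched thoroughly on both surfaces by someone who hasn't seen the scores. Open suspect lumps to confirm worms. Also soak fresh skin snips from the ear, sternum and belly in saline overnight and look for microfilariae, keeping duplicates in ethanol for PCR. Extra nodules mean the scoring needs fixing, and the first fifty should then be analysed separately. Positive snips alone suggest hidden adults or a species without nodules.

If both checks agree with the routine scores, accept the low prevalence as a finding. You'd finish with about eight positive deer instead of forty, so preserve every nodule and talk to the funder now about adding a site or season.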